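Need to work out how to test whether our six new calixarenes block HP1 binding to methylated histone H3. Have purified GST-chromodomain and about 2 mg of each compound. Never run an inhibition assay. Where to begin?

I'd start with a fluorescence polarisation competition assay, which uses little compound and gives IC50 values. You'll need a reader with polarisation optics and black, low-binding 384-well plates.

1. Order a fluorescein-labelled H3K9me3 peptide covering roughly residues 1 to 15, plus unlabelled methylated and unmethylated versions. Put the label at the C terminus, away from the methyllysine.

2. Make 5 to 10 mM compound stocks in water if they dissolve, or DMSO otherwise. Check the pH of aqueous stocks and freeze aliquots.

3. Measure binding first. Titrate chromodomain from about 100 µM downwards against 20 to 50 nM labelled peptide in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.01% Tween-20. Use 20 µL wells and read after 30 minutes. Expect a Kd in the low to tens of micromolar, and check that GST alone doesn't bind.

4. Fix the protein near its Kd, aiming for a window of at least 50 mP. Unlabelled H3K9me3 should remove the signal, while unmethylated peptide should do little.

5. Test ten threefold dilutions of each compound from about 500 µM, in triplicate, with matched DMSO at 2% or less. Mix compound with peptide before adding protein. Fit the curves and repeat on three days.

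6. Run every dilution with labelled peptide but no protein too. Calixarenes often bind trimethyllysine itself and can alter the dye's polarisation or brightness, so inspect total intensity as well.

If the compounds interfere, or you lack polarisation optics, use a pull-down. Load biotinylated H3K9me3 peptide onto streptavidin beads, add about 1 µM chromodomain with or without compound, wash briefly and blot for GST. It's only semiquantitative, but also makes a good independent check on hits. Some lysine-binding hosts stick to resin, which can hide inhibition. Yours may not, but run peptide-free beads with chromodomain and each compound, and distrust the pull-down for any that increase retention. AlphaScreen is better if protein is scarce, though the reagents cost more.

Keep half of each compound for follow-up. ITC against methylated and unmethylated peptide will show whether your best ones recognise the methyl mark or simply like a positively charged tail.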